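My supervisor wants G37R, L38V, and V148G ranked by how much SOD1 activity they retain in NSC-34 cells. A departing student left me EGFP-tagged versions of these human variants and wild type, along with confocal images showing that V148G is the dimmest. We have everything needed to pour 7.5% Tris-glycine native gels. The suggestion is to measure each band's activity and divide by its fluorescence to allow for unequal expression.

Before using those plasmids, I need to consider what else will clear the stain. These cells make mouse SOD1, and on this gel it sits too near SOD1-EGFP to measure separately. I would really be calculating (fusion activity + overlapping mouse activity) / fusion fluorescence. Spillover equal to the fusion's activity would roughly double my answer, and dim V148G could rise undeservedly in the ranking. The fluorescence scan would give no warning.

So my first job is making tdTomato fusions, which resolve adequately. The green constructs can stay in use for confocal work and denaturing blots.

I will transfect the new set alongside inactive G85R-tdTomato and leave one well untransfected. For a positive control, I will pool and replate wild-type cells at six hours and give half 0.5 µM CuATSM. At about 48 hours, I will make cleared lysates in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors.

My native gel needs a 4.5% stack over a 7.5% resolving layer, both at pH 8.8. It will run at 4°C, first at 60 V for 30 minutes, then at 125 V for 2.5 hours. I will capture fluorescence, develop that gel with NBT/riboflavin, and overlay the pictures.

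Support for tdTomato is only qualitative, from one cell line and gel system, so my untransfected and G85R lanes must lack clearing wherever fusions run. Otherwise I will change the percentage or running time. Serial dilutions will establish a loading that is linear for both signals.

Mutants may be largely monomeric, so I will locate monomers, dimers, and oligomers and count the same forms in every lane. Leaving out the mouse band, I will divide background-subtracted clearing by matching fluorescence, scale to that gel's wild type, and list dimer fractions separately. This ranks activity per soluble fusion, which reflects copper loading as well as catalysis.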